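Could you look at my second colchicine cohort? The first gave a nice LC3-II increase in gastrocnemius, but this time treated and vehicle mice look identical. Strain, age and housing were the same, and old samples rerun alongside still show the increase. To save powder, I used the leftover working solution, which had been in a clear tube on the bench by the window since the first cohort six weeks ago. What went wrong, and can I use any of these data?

The colchicine almost certainly degraded. Light converts it to lumicolchicines, which don't disrupt microtubules, and six weeks in a clear tube by a window is ample exposure. Your old samples still show the increase, so the blot is working and the second cohort probably just received little active drug.

For a quick check, compare the absorbance spectra of the old solution and a fresh one, both diluted to about 25 µM. Colchicine has a peak near 350 nm that fades as it photoconverts. Alternatively, put each on dividing cells at 100 nM to 1 µM overnight, where active drug will leave many rounded and arrested in mitosis. If the old solution unexpectedly passes, check the dose calculation, injection records and harvest timing.

You can't use this cohort to measure flux, and the result is not evidence that flux was low. The vehicle mice remain good for baseline LC3-II, p62, histology and muscle weights. Don't pool the treated mice with them or with the first cohort, because they received an unknown mixture of drug and photoproducts, though their tissue is handy for optimizing blots. Record the exclusion as a reagent failure. Your first cohort stands, provided the solution was fresh then.

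For the repeat, dissolve powder at 4 mg/mL in sterile water and freeze single-use aliquots at −20 °C in amber or foil-wrapped tubes. Dilute to 0.04 mg/mL in sterile saline on the day, so that 10 µL per gram gives the usual 0.4 mg/kg. Inject intraperitoneally once daily for two days and harvest 24 hours after the last dose, or match your first schedule if it differed. A 25 g mouse needs only 20 µg in total, so a few milligrams will cover many cohorts.

Keep the powder dark too, and send the old solution to hazardous waste once you've tested it. When you blot, include a vehicle and treated pair from the first cohort on every gel as your positive control.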